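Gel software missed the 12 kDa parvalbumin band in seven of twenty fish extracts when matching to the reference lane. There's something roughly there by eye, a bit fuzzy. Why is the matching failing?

Most likely the band has shifted and broadened beyond the software's tolerance, because extracts differ in salt, fat and protein load. Check the seven lane profiles:

- If a peak is detected but unmatched, its position is the problem. Correct for smiling using flanking ladders, then widen the tolerance slightly.
- If no peak is detected, lower the threshold and adjust background subtraction for all lanes.
- If failures follow species, you may be seeing different parvalbumin isoforms, which need their own references.

Rerun two failures on a Tricine gel neat, diluted fourfold and spiked with reference, beside reference alone. If dilution sharpens and realigns the band, load less or desalt. If the spike moves to join your band, the extract itself is probably shifting it, so match against a spiked lane instead. A doublet after spiking suggests another isoform or protein. Confirm by immunoblot or mass spectrometry before scoring those seven, remembering that antibody recognition varies between species.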